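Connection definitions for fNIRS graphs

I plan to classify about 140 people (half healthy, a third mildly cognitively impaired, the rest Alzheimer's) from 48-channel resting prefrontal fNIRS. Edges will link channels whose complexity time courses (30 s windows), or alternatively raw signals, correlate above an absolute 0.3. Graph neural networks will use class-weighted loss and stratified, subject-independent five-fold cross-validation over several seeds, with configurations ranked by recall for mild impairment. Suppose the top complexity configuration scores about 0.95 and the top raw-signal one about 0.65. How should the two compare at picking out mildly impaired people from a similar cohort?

I start with the counts: roughly 70 healthy people, 47 with mild impairment and 23 with Alzheimer's. Recalls of 0.95 and 0.65 mean finding about 45 and 31 of the 47. That gap exceeds ordinary sampling noise, but neither number tells me what happened to the other 93 people. Calling everyone mildly impaired would score 1.0 and win this ranking.

Would a network actually drift that way? Inverse-frequency weighting makes the three classes count equally, so with weak features the outputs sit near a tie, and a small bias can send nearly everyone into one class. Ranking configurations by mild-impairment recall then selects those that lean that way. Averaging over folds and seeds removes occasional collapses, but it preserves a consistent lean, and keeping subjects separate does nothing to penalise it.

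I also wonder how much information the complexity edges hold. Assuming five to ten minutes of recording, I get only 10 to 20 independent windows. Chance correlations then have a standard deviation of roughly 0.23 to 0.33, so around 20 to 40% of unrelated pairs would pass the threshold. Overlapping windows add little independent information. Finding 95% of the intermediate group with few false alarms from such noisy graphs seems less plausible to me than substantial overcalling.

That could easily reverse the comparison. For illustration, if the complexity model flags 80 of the other 93 people, its precision is 0.36, barely above prevalence. If the raw-signal model flags 25, its precision is about 0.55, and it discriminates much better despite its lower recall.

I therefore expect the complexity model to flag more people, probably including many wrongly, and I cannot say from these scores that it picks out mild impairment better. I would inspect both confusion matrices, reselect configurations by balanced accuracy or macro-F1 within nested cross-validation, and compare mild-impairment recall at matched specificity.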